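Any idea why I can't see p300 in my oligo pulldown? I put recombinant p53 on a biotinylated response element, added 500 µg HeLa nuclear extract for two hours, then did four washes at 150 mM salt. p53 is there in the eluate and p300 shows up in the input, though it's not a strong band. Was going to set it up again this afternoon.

My best bet is that you are recovering too little p300 to detect. It is scarce in extract and transfers poorly, so if the input is already faint, a pulldown capturing a few percent could easily be invisible.

These are the causes I would address, likeliest first:

- The blot may be too insensitive. Use a 3 to 8% Tris-acetate or 6% gel and wet transfer overnight at 30 V in the cold, with 10% methanol and up to 0.05% SDS. Increase the extract to 1 mg, elute directly in sample buffer and load everything.
- The p300 may be washing off, since unphosphorylated p53 binds it fairly weakly. Try three quick washes at 100 mM KCl with 0.05% NP-40, and keep the binding salt near 100 mM, counting what the extract contributes.
- There may be too little p53 on the beads, even with a good western signal. Start with about 20 pmol of oligo and 2 to 4 µg of p53, then wash away unbound protein to limit competition for p300. Check that your construct includes the N-terminal activation domains.
- The buffer may be harming p300's zinc-dependent TAZ domains, which bind p53. Keep EDTA at or below 0.1 mM, and add fresh DTT and protease inhibitors to a newly thawed extract aliquot.

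This afternoon, run the old and gentler washes side by side, with a no-p53 control under the gentler conditions. Save the unbound fraction and first wash, and load 1%, 2.5% and 5% input. If you cannot see the 1% lane, fix detection before trusting a negative. If p300 appears only with gentle washes and depends on p53, you were washing it off. If the blot is sensitive and both eluates are blank, suspect poor binding.

In that case, titrate p53 down as well as up in twofold steps through the whole pulldown. Too much of a factor can lower coactivator recovery even after unbound protein is removed, though p53 may not behave this way. You can also try p53 phosphorylated at Ser15, Thr18 and Ser20, which binds more tightly, or use recombinant p300 to test whether your p53 can recruit it at all.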